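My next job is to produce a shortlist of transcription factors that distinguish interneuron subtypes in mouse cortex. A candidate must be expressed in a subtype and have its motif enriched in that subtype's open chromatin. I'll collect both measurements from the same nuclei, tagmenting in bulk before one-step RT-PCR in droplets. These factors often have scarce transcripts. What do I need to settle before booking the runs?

Ordinarily I'd chase scarce transcripts with more magnesium and a longer RT, but here that risks the motif half of my shortlist. Going from 2 to 4 mM MgCl₂ brings in more RNA and leaves a smaller fraction of ATAC reads in peaks (FRiP). So does added RT time. I could end up detecting a factor's transcript and rejecting it because its motif signal is lost in background.

So my priority is the master mix. I'll calculate everything for the final droplet volume and use 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM of an oligo complementary to the Tn5 adapter, with its 3′ end blocked. All of it goes in before encapsulation. RT gets 90 minutes at 42°C, followed by barcoding PCR.

How much can I rely on this? In mouse fibroblasts on one platform, the additives put FRiP back near the 2 mM figure and the extra RNA survives. Mouse brain gives usable data with this recipe, but that doesn't tell me how much the additives contribute in cortex. My best guess at the cause is that magnesium wakes up residual Tn5 while spare adapters prime unwanted products. Mispriming with no new cutting would fit too, and I needn't resolve that to proceed.

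I'll spend one tagmented cortex preparation on three duplicated conditions: 2 mM, bare 4 mM, and the full mix. I'll equalize read depth, count against a single peak list, and compare FRiP and UMIs per nucleus with no FRiP threshold applied. That will only tell me whether the additives help.

If FRiP is flat within the duplicates' scatter, they're optional on that score. If it sinks at 4 mM even with them, I'll back off the magnesium or RT time. Otherwise I'll book the cortex runs with the full mix and build the shortlist from those libraries.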